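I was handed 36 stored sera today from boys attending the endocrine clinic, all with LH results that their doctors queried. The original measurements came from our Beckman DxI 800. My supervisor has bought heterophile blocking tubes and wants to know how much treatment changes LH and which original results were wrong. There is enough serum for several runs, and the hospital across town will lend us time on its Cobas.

The detail that matters is the DxI's particle coating, which includes goat anti-mouse antibody complexes. I would be adding a blocker containing mouse antibodies. An interaction between them is the likely, though unproven, reason these tubes can falsely raise Beckman LH.

So I cannot just look for falls and accept the treated numbers. I should expect most sera to stay close to baseline and perhaps a quarter to double or more, with a few reaching tens of times their starting value. Those same aliquots should hold steady on Cobas.

I will confirm the anti-mouse component in our insert and send untreated sera across town first. Then I will measure treated and untreated portions on both instruments. I need several interference-free controls, because a single one could easily escape a sporadic effect.

For each serum and instrument, I will divide treated LH by untreated LH and plot the ratio on a log axis. My summary will give the median, range, and shares that doubled or halved. I will run a Wilcoxon signed-rank test too, although a nonsignificant answer could coexist with huge individual errors.

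Replicates will give me the coefficient of variation (CV), and I will flag changes exceeding about 2.8 × CV. A CV of 5% would put that limit at 14%. Untreated pairs will tell me the ordinary offset between instruments, so that I do not mistake somewhat lower Beckman readings for interference.

Next I will check every flagged serum against Cobas. If only the DxI rises, I will record a probable tube artifact and never issue that number as corrected. If it falls into agreement, real interference is likely. Discordant untreated pairs need follow-up whatever blocking does, so I will ask Beckman about blockers for interference against goat antibodies or alkaline phosphatase.

My expected frequencies rest on thin evidence. Our own ratios will show how this product behaves in these sera.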